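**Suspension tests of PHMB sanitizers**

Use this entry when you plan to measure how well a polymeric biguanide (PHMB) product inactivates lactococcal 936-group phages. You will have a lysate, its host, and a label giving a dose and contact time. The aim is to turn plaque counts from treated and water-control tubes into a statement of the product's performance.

These counts come from exposing phage, neutralizing a sample and plating dilutions, with each plaque read as one survivor. PHMB can cluster phages without visibly breaking them, which could make plaque loss exaggerate inactivation.

1. **Withdraw 20 µL into 980 µL neutralizer at 2, 10, 20 and 30 minutes.** A lone endpoint would hide a rebound.
2. **Plate every tenfold dilution, continuing beyond the first expected blank.** Dilutions can contradict one another after PHMB treatment.
3. **Calculate each plate separately.** Pooling conceals disagreement. Plaque-forming units (PFU) per mL equal plaques × 50 ÷ (mL plated × dilution), with the dilution written as a fraction.
4. **Compare equal phage inputs in water and pre-neutralized product.** Leftover PHMB may suppress plaques, so improve neutralization and repeat if recovery is clearly lower.
5. **Judge treated titers against the water control's scatter.** This separates ordinary counting noise from unreliable results.
6. **Report what the series supports.** Consistent titers justify log₁₀(control ÷ treated), described as a reduction in PFU. Otherwise, record only minimum survival, taking the highest well-supported titer at or after the label time.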